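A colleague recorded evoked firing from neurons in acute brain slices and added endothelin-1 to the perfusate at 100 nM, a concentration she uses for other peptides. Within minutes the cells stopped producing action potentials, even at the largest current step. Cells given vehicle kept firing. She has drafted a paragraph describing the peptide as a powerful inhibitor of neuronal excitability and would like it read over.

The telling detail is that firing disappeared altogether at a nanomolar dose. Endothelin-1 constricts the vessels that survive in slices, and from about 1 nM upward this can disrupt a recording enough to abolish spikes. Her traces may therefore reflect tissue movement or injury. The vehicle result cannot settle the matter, since vehicle leaves vessels alone. Rescue by an antagonist would be equally ambiguous, because vascular receptors would also be blocked.

She should hold the paragraph and repeat at 200 pM or less. Adding 100 µL of 100 nM peptide to 50 mL of perfusate gives 200 pM. In fresh slices, she should watch a nearby large vessel and reduce the dose if it narrows or the tissue shifts. Series resistance must stay within 15% of baseline for half an hour. Credible inhibition would appear as fewer spikes than in time-matched vehicle, with strong steps still evoking some.

The suggested dose comes from sparse evidence in mouse amygdala, so her own vessel check should decide the limit.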